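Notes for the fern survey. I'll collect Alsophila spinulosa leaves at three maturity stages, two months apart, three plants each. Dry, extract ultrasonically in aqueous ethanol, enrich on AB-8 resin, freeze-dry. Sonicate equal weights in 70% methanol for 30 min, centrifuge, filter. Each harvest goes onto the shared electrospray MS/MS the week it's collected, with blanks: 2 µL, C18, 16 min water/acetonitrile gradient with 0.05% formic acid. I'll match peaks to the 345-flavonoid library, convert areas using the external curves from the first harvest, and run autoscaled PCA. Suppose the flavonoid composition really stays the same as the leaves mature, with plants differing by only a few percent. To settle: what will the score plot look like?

Unchanged composition should give one overlapping cloud of nine points. However, each stage is run in its own session, two months apart, against the first calibration. Could drift matter? Electrospray response on a shared instrument can easily shift by tens of percent over months, differently for each compound, far exceeding the few percent between plants. Blanks won't correct this, and autoscaling preserves the shift relative to plant scatter. So I expect three separate clusters that look like maturation but reflect run date. I'll store the dried extracts at −80 °C and run them all together in random order, with fresh curves, internal standards and pooled quality controls.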